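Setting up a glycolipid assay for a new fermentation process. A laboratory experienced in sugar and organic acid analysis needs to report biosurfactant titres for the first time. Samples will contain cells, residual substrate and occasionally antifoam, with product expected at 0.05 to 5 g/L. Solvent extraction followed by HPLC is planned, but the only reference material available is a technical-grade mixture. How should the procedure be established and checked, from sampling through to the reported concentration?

Establish the calibrant's content first, by quantitative NMR or sugar analysis after hydrolysis, corrected for free sugar and congener composition. Until then, report technical-standard equivalents.

- Sample well-mixed broth and freeze promptly. Compare whole broth with supernatant, since product can sediment with cells.
- Extract 1 mL three times with ethyl acetate, at about pH 3 for acidic glycolipids. Too much or too little acid can trap rhamnolipids between the phases, so if a layer persists there, compare recovery in the solvent across pH 2 to 5. Evaporate and redissolve in methanol.
- Use C18 with an acetonitrile gradient, formic acid and charged aerosol or light-scattering detection. Fit a nonlinear calibration and confirm peaks by LC-MS.
- Spike blank broth at 0.05, 0.5 and 5 g/L on three days, including antifoam. Aim for 80 to 120% recovery and RSD below 15%.

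Include a blank and control sample in each batch, and report summed congeners with the calibration basis, quantification limit and uncertainty.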